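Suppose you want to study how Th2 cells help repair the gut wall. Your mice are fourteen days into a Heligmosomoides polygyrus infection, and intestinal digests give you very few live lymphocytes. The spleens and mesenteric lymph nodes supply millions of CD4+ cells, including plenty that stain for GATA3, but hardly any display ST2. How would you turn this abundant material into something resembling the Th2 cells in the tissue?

Give them 100 U/mL human IL-2 and 25 ng/mL mouse IL-33 for five days in uncoated wells. Roughly half of the IL-4-expressing cells should become ST2+ and tissue-resident-like. You will be tempted to add anti-CD3/CD28, but those antibodies reduce both the percentage and the number of ST2+ cells, even with IL-33 present. The worm has already done the priming, and what remains missing is a tissue signal. You can therefore skip IL-4 and anti-IFN-γ too. For more cells, add TSLP and IL-25 together, at 25 ng/mL each, because neither helps separately.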